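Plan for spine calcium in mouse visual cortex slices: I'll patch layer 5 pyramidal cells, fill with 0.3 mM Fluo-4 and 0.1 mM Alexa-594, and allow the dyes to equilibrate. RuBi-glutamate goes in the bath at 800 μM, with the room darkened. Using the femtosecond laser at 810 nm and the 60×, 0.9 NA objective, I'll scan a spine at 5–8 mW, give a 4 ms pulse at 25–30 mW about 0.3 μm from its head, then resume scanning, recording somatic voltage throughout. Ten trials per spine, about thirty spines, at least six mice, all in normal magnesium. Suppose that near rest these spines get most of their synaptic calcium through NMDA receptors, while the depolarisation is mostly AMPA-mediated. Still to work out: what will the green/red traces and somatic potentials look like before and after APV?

Let's start with what conventional spine uncaging relies on: a cage such as MNI-glutamate, released near 720 nm and barely touched by a longer imaging wavelength. RuBi-glutamate absorbs at our 810 nm, so we depend on dose for that separation. Two-photon excitation scales with power squared, making 5–8 mW roughly 3–10% as effective as 25–30 mW. The scanning beam also crosses each point in microseconds, whereas the pulse stays for 4 ms. Each pass therefore releases roughly a thousandth as much locally, or less, and diffusion and uptake clear it between passes. Appreciable stimulation is unlikely, and a scan-only trace would reveal it as rising green signal or depolarisation.

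The usual green/red measurement also assumes a transparent bath. RuBi-glutamate is coloured and will absorb some Fluo-4 emission, but at a fixed concentration and depth this is a steady factor before and after APV. We lose some photons without losing the comparison, provided the APV solution contains the same cage concentration.

We might also wonder whether normal magnesium leaves enough NMDA current. The block is incomplete at rest, the spine is tiny, and Fluo-4 is sensitive, so a small influx gives a clear signal. At 0.3 mM the dye will buffer and prolong that signal, and may compress the largest peaks, but it won't conceal a major loss of influx.

Before APV, we expect steady red fluorescence and a green/red rise in the spine head over tens of milliseconds, decaying over roughly hundreds of milliseconds, with much less in the shaft. The soma should show a small EPSP-like potential, roughly 0.2–1 mV depending on spine location. After APV, most of the calcium transient should disappear, perhaps leaving a small residual from calcium channels or calcium-permeable AMPA receptors. The somatic potential should keep most of its peak, with perhaps a slightly smaller amplitude and shorter tail.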